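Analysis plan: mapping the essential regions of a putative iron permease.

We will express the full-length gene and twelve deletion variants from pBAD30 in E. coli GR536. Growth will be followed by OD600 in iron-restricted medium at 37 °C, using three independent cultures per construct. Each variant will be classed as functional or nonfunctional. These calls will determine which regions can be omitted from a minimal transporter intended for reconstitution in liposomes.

The customary analysis scores each variant against empty vector, but that baseline can make a dead protein look functional. GR536 carries prophage ϕ80, and empty pBAD30 promotes phage production and early lysis. Even an unrelated insert can reduce the lysis, so an inactive variant could appear to rescue growth and lead us to discard an essential region.

1. Every run will include plasmid-free GR536 and an unrelated insert in pBAD30. All functional calls rest on these two references. We will add an inactive point mutant if one is available. Empty vector will be included only to monitor lysis.

2. All strains will start at the same density in iron-restricted and iron-replete media without antibiotic. OD600 will be read about every six minutes.

3. We will examine each curve on a linear axis for stalls or dips below about 0.25. We expect less lysis with the unrelated insert, although some may persist.

4. Where the empty-vector culture dips more than the others, we will centrifuge samples taken around the dip and spot tenfold supernatant dilutions on a soft-agar lawn of a sensitive strain. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. A large excess over the plasmid-free host points to induction, whereas no plaques suggests other toxicity or a phage that the lawn cannot detect. We will also count viable cells, because high titres can accompany nearly normal growth.

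5. If residual lysis obscures the comparisons, we will excise the host's FRT-flanked resistance cassettes with FLP recombinase and repeat the panel. This greatly reduces empty-vector lysis under these conditions, while leaving the prophage in place.

6. A construct, including the full-length gene, will count as complementing only when it outgrows the negative controls specifically under iron restriction.

We will omit a region from the minimal transporter only when the variant lacking it meets that criterion and retains activity in an iron-uptake measurement.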